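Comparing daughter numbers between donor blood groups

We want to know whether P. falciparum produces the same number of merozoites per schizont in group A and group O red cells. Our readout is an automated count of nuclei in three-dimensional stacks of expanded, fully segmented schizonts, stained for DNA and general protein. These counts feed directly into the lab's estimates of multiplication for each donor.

1. Apply DyLight 488 NHS ester at 10 µg/mL in PBS containing 3% BSA, because this reveals host, parasite and nuclear membranes. Plain PBS favours dense organelles, even in blocked gels.
2. Subtract this channel from DAPI before automatic thresholding. DAPI alone can fuse neighbours, making tight packing look like fewer daughters.
3. Inspect surfaces for merges, splits and erosion, since counting errors carry into multiplication estimates.
4. Evidence is sparse, so confirm beforehand that BSA gives clearer nuclear rims than PBS on portions of the same gel.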